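When a result is feeble, should you add more material? Morpholinos, molecules that make cells skip an RNA segment, can seem ineffective after two days in lab-grown retina. Their effect builds over weeks, possibly in part because entry is slow, while raising the dose soon becomes toxic. Any slow process can pass for a failed one when judged on a fast one's schedule.

**Exercise**

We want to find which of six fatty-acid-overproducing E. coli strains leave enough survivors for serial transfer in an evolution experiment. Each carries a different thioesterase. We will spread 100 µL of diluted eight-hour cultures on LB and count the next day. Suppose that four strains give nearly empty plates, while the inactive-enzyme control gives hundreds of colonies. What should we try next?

**Solution**

Here too, the allotted time suits quick responders, and so may hide capable slow ones. The empty plate matches the weak early skipping, and plating more cells matches raising the dose. Extra cells wouldn't be toxic, but would leave the same fraction unseen, and we might still drop usable strains.

Try keeping the same plates. Under product stress, new colonies can emerge for about five days, probably because injured cells take varying times to divide again. The lag depends on the strain, and a late strain may prove either much more viable or truly poor. Hold the plates at room temperature, guarded against drying, with blanks to reveal contamination. Count daily for five days at minimum, and choose strains once each has gone two successive days without a new colony.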